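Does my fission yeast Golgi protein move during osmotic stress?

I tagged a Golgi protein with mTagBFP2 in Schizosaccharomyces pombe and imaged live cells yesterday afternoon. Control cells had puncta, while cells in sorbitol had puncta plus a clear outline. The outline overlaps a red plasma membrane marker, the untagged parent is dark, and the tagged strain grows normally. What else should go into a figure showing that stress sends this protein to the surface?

An outline like this can arise because the protein moves or because the tag alters its location. In budding yeast, many mTagBFP2 fusions show false surface signal that comes and goes between experiments, so one comparison can mimic a treatment response. The evidence is qualitative, and fission yeast and stress conditions are untested, so check your own construct.

Build a GFP version with the same promoter, linker, terminus and copy number. Image both versions side by side, with and without sorbitol, on at least three separate days. Score the fraction of outlined cells for each day.

Claim movement only if the outline reproducibly follows sorbitol with GFP too. If only mTagBFP2 shows it, report a probable tag artifact. Until then, mention the outline with that caveat and draw no trafficking conclusion.

Your present controls cannot decide this. The parent excludes autofluorescence, the marker locates the signal, and normal growth does not prove correct targeting. Switching termini would keep the suspect fluorophore. The puncta may still be usable once checked against Golgi and other organelle markers.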